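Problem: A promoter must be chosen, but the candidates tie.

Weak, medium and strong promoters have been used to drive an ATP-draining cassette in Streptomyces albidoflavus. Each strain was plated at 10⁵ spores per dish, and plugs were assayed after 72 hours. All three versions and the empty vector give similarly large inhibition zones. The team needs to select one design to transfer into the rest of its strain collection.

The large empty-vector zone is the clue. At this density, crowding may already induce antibiotics, probably through starvation, and obscure what each cassette contributes. Postpone the choice and replate all four strains at about 10³ viable spores per dish on equal agar volumes. Include 10⁴ and 10⁵ to verify the effect, as experience elsewhere is mixed. Rank the promoters where growth is reproducible and the empty vector barely inhibits. If they still tie, compare extracts on one LC-MS instrument, which can expose differences that zones miss.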